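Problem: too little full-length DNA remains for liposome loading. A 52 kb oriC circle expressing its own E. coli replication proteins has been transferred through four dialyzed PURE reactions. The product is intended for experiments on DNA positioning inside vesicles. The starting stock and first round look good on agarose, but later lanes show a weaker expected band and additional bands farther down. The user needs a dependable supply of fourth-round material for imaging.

This pattern probably arises when large circles break and are religated into smaller ones that retain oriC. These borrow the shared proteins and replicate faster. It is tempting to conclude that bulk passage is doomed and rebuild everything in emulsions, but reducing the formation of small circles can be enough for four rounds.

Return to the clean stock, because dextran is not known to rescue an affected series. Then proceed as follows.

1. Make the main correction by including 8% (w/v) dextran 200,000 in both the reaction and the dialysis buffer at every passage. Seed 10 µl at 50 pM, use 150 µl outside a 6–8 kDa membrane, and shake at 37°C for nine hours. Follow an untreated series for three or more rounds to see whether the change helps.

2. Rule out protein shortages using the complete construct, as small reporters can mask them. Supplement purified proteins by group, then one by one. Primase and single-stranded DNA-binding protein are likely candidates for codon optimization or translation-enhancing N-terminal tags.

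3. Verify that ter sites face inward around oriC and that Tus, RecG, RecJ and exonucleases I, III and V are present. These restrain aberrant replication but are insufficient alone.

4. Before running gels, give a sample 15 minutes at 37°C after fivefold dilution in replication buffer with RNase A and supercoiling and repair enzymes. Compare the intact supercoiled band with a dilution series on 0.5% agarose. Some linear DNA and signal in the well are normal.

5. Divide supercoiled output by input, and dilute the unpurified reaction by that number for the next round. Add the log2 values to count doublings.

6. Load vesicles once amplification is stable, lower bands are not accumulating and sequencing has checked for origin mutations.

Rare deletions can escape gels, and how dextran protects remains uncertain. Test longer schedules separately, as they may need compartments.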